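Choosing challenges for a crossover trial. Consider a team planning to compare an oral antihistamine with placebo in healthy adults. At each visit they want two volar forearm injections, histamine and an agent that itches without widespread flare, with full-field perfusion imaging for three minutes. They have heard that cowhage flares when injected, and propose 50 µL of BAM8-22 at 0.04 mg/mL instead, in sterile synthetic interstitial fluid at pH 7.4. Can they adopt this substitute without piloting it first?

Yes. In healthy adult forearm skin, that dose of BAM8-22 produces no widespread flare over the first 3.5 minutes, which covers their imaging period. About four people in five experience mild itch, about two in three have mild pain, and a small local erythema may appear. Injected β-alanine is an equally suitable option.

What they have heard about cowhage is correct. Its spicules dilate vessels over approximately 1 cm², whereas the injected extract flares across about ten times that area. Widespread flare depends on mechano-insensitive C-fibres, and recruitment of some of these is the leading explanation for the extract's effect.

The ordinary controls still belong in the trial. A vehicle site shows the response to injection alone, and histamine at the placebo visit confirms that the imager detects flare. Injections should be given at separate sites 10 minutes apart, with itch and pain rated separately and each trial's images inspected before it is labelled.

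A pilot would be called for with another dose, a mixture, another site or age group, or diseased skin. This team should adopt BAM8-22 as proposed.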